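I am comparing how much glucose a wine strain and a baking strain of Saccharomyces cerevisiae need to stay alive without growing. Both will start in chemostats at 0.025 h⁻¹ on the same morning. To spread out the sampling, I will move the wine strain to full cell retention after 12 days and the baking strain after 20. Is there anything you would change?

Those eight extra chemostat days could masquerade as a strain difference. Five volume changes wash out old medium, but do not ensure that cells will adapt equally to near-zero growth. Stagger the inoculations instead, confirm steady state, and switch both strains at the same age, such as day 12. In recombinant Komagataella phaffii, a similar delay can roughly double maintenance and lower viability. That size is not established for your species, so matching is a precaution. To check, run one strain in replicate at both durations.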